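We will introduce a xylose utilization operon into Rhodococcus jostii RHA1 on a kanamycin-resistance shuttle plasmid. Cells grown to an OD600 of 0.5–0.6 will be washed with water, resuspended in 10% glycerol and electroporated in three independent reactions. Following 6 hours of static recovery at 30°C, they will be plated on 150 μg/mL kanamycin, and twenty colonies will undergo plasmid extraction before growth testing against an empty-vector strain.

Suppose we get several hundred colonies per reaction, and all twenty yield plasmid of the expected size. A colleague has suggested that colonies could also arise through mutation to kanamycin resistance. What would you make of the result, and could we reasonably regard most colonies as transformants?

Electroporation briefly permeabilizes the cell envelope, allowing a small fraction of cells to take up plasmid. During recovery, those cells express the resistance enzyme that inactivates kanamycin. The plate selects for resistance from any source, so a chromosomal mutant could in principle form a colony too. Plasmid extraction distinguishes the two, because a mutant that took up no DNA cannot yield the shuttle plasmid.

For mutation to change the interpretation, it would have to supply a substantial share of several hundred colonies in each reaction. Spontaneous resistance to as much as 150 μg/mL kanamycin should be rare. RHA1 has several ribosomal RNA operons, so a target mutation in one copy gives little protection, and an electrical pulse is not an appreciable mutagen. Six hours of recovery also allows only a couple of doublings at most, too few for a rare mutant to multiply into hundreds.

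The extractions test the matter directly. If even half the colonies lacked plasmid, the chance of picking twenty carriers in a row would be about one in a million. Assuming the picks were reasonably representative, twenty out of twenty puts the carrier fraction above roughly 86% with 95% confidence. RHA1's native plasmids are linear and hundreds of kilobases or more in length, so they would not be mistaken for a shuttle plasmid of the expected size.

You can therefore reasonably regard most, and probably nearly all, of the colonies as transformants. Similar yields from three independent reactions indicate that the procedure works reproducibly, and an occasional mutant among the unpicked colonies would have no bearing on the clones you verified. Take those clones forward to the xylose growth comparison with the empty-vector strain.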